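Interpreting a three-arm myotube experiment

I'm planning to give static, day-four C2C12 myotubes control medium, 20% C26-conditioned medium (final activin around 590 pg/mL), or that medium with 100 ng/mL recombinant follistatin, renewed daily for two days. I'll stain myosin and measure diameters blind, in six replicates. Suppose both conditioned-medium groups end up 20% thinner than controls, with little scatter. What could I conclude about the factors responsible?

Diameter gives us the net result of growth and protein loss, whatever drives them, so our information about the cause comes from follistatin. If activin were necessary for the thinning, neutralising it should move diameters back toward control.

Could we have too little blocker? Activin at 590 pg/mL is roughly 23 pM, and follistatin at 100 ng/mL is roughly 3 nM. Allowing two follistatins per activin dimer, we have about sixty times the capacity needed. Binding is very tight and we renew daily, so nearly all the follistatin would have to be inactive or otherwise occupied for activin to escape. That is unlikely with a sound preparation, and suppression of activin-induced SMAD2 phosphorylation would confirm it.

Could follistatin's own effect hide a rescue? We have no follistatin-only arm, but blocking endogenous myostatin or activin tends to thicken myotubes. That would mimic a rescue, so it can't readily explain the absence of one.

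Could the medium itself thin the cells? With 80% fresh medium replaced daily, serious nutrient depletion is unlikely. We do want the same base medium and final serum content in the controls before attributing the difference to tumour secretions.

We would conclude that C26-conditioned medium makes these myotubes thinner through something follistatin does not neutralise. Activin, along with other follistatin-sensitive ligands such as myostatin, is very probably not required at this concentration in this static culture. IL-6-family cytokines such as LIF are plausible candidates, but identifying them needs selective neutralisation. We haven't excluded a redundant role for activin, or an effect at higher concentrations or in vivo.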